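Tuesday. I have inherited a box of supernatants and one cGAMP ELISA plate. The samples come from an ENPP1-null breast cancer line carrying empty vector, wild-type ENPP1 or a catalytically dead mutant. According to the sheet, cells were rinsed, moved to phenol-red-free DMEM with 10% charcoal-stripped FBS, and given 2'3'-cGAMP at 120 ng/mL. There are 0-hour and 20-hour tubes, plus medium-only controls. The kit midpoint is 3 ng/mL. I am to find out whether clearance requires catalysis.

With only one plate, I need a good guess at what is left in each tube. My reflex says that a night in serum leaves almost nothing, so I should load the late samples neat. But that reflex comes from regular FBS. Stripped FBS can be missing the hydrolase activity altogether, even though the treatment is aimed at things like steroids. Neat samples could sit fortyfold above the midpoint and waste my plate.

So I expect vector, dead-mutant and medium-only tubes to hold close to 120 ng/mL. Since 120/3 is 40, they go on at 1:40 along with every starting sample. Only the wild-type cells have an obvious way to destroy cGAMP, and I will run those at 1:40, 1:4 and neat.

Afterward I will divide each late value by its starting value, divide that recovery by the medium-only recovery, and subtract from one to get the loss due to cells.

I cannot assume all suppliers' serum behaves like the one reported product. I will keep spare aliquots, and if the medium-only value drops, I will question the lot first.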